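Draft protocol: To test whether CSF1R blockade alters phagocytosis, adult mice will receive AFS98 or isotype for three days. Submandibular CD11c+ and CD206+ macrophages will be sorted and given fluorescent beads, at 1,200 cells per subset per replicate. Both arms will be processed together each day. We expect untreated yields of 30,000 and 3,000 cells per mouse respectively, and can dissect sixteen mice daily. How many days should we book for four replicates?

Comments: Day-to-day drift won't confound treatment, since each session includes both arms.

The calendar does depend on whichever of two populations is scarcer after treatment. Starting numbers can't identify it, because established cells may tolerate a short loss of signal unequally, even when all needed it to develop.

Should the CD206+ minority fall along with the CD11c+ cells, a booking based on its survival would leave wells unfilled. Should it persist, a long booking would be wasted.

Brief AFS98 markedly depletes the gland's CD11c+ macrophages, but CD206+ outcomes vary between labs from relative sparing to marked loss, without a tested explanation. Schedule as follows:

1. Provisionally assume 0.05 retention for both. With a 1.5 safety factor, 1,800 ÷ 150 gives twelve treated mice, plus one control, per replicate. Hold four days.
2. Pilot the exact regimen in a few mice per arm, recording each subset as cells per gland, since percentages rise when other cells disappear.
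3. Verify losses on sections stained for F4/80 and CD163.
4. Divide 1,800 by the smaller treated yield per mouse, round up, and only then confirm animals and days.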